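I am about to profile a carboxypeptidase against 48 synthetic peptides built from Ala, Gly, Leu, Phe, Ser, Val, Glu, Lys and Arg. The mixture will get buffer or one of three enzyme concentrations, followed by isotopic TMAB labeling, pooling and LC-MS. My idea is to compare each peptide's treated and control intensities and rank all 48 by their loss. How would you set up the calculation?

Your comparison is right for all 48. TMAB intensities can mislead when peptides contain Cys, Tyr or His, because such peptides vary between channels independently of enzyme dose, as seen in tryptic libraries treated with carboxypeptidase D. Your nine building blocks include none of those three, so nothing needs removing on that account.

Identify the peptides with TMAB on their N-termini and lysines, and include shortened forms in the search so that you can recognize products. Switch the tag assignments between replicates to confirm that each decrease belongs to the enzyme treatment.

For each starting peptide, the fraction cleaved is 1 − (intensity with enzyme / intensity with buffer). At your highest concentration, reasonable working bands are 60% and above for good substrates, and from 20% up to but excluding 60% for weak ones. Expect a little scatter, and don't reject a substrate merely because the lower concentrations leave it unchanged.

Keep the accumulating products in their own table, and rank the entire library by loss at the highest concentration, as you proposed.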